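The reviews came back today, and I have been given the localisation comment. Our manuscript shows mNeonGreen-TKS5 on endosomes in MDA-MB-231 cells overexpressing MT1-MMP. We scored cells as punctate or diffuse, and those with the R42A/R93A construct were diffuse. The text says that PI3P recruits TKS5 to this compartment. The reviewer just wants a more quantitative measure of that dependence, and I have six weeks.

Remeasuring the old images won't answer this, because that construct loses MT1-MMP association along with lipid binding. R93A accounts for the lost association and recruitment, despite largely sparing lipid binding. R42A is the change that abolishes detectable lipid binding, and it should only dim the endosomes slightly.

Cloning the two singles therefore comes first. Before interpreting either, I want lipid strips and MT1-MMP co-immunoprecipitations, with full-length and PX-only versions.

Our scoring would probably call R42A punctate and miss its deficit. I'll build endosome masks instead and measure intensity within them, choosing cells with similar TKS5 and MT1-MMP levels.

I also need two checks that leave TKS5 unmutated. One is a 15-minute movie in 6 µM SAR405 to deplete PI3P, with invadopodia as the pool that should remain. The other is tailless MT1-MMP in knockout cells, so that native tails can't compensate.

If everything agrees, I'll write that recruitment requires MT1-MMP association, possibly indirect, with help from PI3P under our overexpression conditions. Until then, we can claim only that the PX domain must be intact.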